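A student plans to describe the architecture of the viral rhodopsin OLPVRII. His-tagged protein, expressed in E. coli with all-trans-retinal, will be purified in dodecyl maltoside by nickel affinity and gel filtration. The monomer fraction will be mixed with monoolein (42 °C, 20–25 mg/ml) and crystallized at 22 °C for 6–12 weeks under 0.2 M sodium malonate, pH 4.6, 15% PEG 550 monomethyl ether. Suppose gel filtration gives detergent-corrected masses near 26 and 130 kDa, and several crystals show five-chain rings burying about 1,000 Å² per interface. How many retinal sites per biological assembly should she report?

Each rhodopsin chain binds one retinal through a lysine Schiff base, so the count follows from the oligomeric state. Since the crystals grew from the monomer fraction, could packing have created the rings? That would be plausible if they appeared only in crystals and had small contacts. Here, however, the 130 kDa species is five times the monomer mass and exists before crystallization. The rings also recur across crystals, and about 1,000 Å² at each of five interfaces is substantial. The monomers most likely reflect partial dissociation in detergent, reversed when the protein is concentrated in the monoolein bilayer. She should report a pentamer with five retinal sites, one per chain.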